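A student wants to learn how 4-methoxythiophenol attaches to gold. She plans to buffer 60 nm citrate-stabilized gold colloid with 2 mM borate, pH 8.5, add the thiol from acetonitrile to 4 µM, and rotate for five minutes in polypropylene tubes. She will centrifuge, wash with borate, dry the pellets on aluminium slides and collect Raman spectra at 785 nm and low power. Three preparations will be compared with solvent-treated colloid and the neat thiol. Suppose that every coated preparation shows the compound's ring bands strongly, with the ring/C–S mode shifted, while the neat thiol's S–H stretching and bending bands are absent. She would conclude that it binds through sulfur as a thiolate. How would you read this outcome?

The useful question is whether we could get this spectrum without a gold–sulfur bond. An aromatic thiol like this has a pKa of roughly 7, so at pH 8.5 most of it has already lost its proton. The missing S–H bands alone therefore cannot establish attachment, and we need to ask whether unbound thiolate could have dried onto the pellet.

The amounts argue against that. We start at only 4 µM, discard the supernatant and wash, leaving very little free compound to give an ordinary Raman signal. Strong ring bands point to molecules retained at the enhancing gold surface. For a typical colloid, this dose is also roughly on the scale of a monolayer, leaving little scope for thick deposits. Attachment through the ring or methoxy group would be much weaker than through sulfur, and would less readily explain both retention and the shifted ring/C–S mode.

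Could air oxidation fool us? The disulfide also lacks S–H, and the solvent-treated colloid would not reveal it. However, five minutes at this dilution gives little opportunity for oxidation, and aromatic disulfides generally cleave on gold to give the same bound thiolate. Meanwhile, thiols displace citrate readily, and we don't need complete coverage to identify the attachment.

We might also worry that the measurement creates the result. Low power at 785 nm makes heating damage unlikely, and this molecule lacks the nitro or amino groups prone to light-driven coupling. Drying could change its tilt and relative band intensities, but she makes no claim about orientation. The blank accounts for bands from citrate, borate, solvent and the slide.

I would accept her reading as it stands, with good confidence. Strong ring bands after washing, the shifted ring/C–S mode and the loss of both S–H bands together support binding through sulfur as a thiolate, and the risk that another species explains them is small.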